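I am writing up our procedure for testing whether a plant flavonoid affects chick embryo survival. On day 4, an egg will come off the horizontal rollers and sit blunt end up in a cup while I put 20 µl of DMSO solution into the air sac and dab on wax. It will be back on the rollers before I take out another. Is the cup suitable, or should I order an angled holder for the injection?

The cup is suitable. Holding the blunt end uppermost gives you easy access to the air sac and keeps the dose inside until the hole is closed.

The extra deaths seen with early chick embryos come when eggs go on standing after the DMSO is in, for instance while someone injects the rest of a tray or leaves the liquid to soak in. A few minutes of that is enough to matter. In your procedure, each egg is upright only for the injection and the wax, and it is lying on the rollers before the next one comes out. There is no waiting period to remove.

Write the procedure as you have described it. Have the paraffin melted before you begin, deposit the solution on the inner shell membrane, seal the hole and return the egg to the rollers. Use the same steps for the DMSO controls and the flavonoid groups, and candle as usual through to your endpoint. Keep the cup and go ahead without ordering another holder.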